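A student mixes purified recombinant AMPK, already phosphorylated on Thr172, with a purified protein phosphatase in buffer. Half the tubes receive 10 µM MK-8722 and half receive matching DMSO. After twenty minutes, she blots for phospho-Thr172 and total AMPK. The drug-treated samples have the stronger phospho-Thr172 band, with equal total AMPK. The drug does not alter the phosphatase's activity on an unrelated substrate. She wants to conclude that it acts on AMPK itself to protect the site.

**1. When would a stronger Thr172 band at this concentration be hard to interpret?**

It would be ambiguous in living cells. There, 10 µM MK-8722 can interfere with mitochondrial ATP production, and the resulting rise in AMP promotes Thr172 phosphorylation. Isolating the direct effect would then mean finding the lowest dose that gives strong substrate phosphorylation with little change at Thr172.

**2. Could that indirect route operate in her samples?**

No, it could not. Her tubes hold purified proteins in buffer, so there are no mitochondria to inhibit and no cellular energy supply to disturb. She has no reason to lower the concentration on that account, add phenformin or test an AMP-insensitive mutant.

**3. How should she analyse and report the blot?**

She should proceed as usual, dividing phospho-Thr172 by total AMPK and comparing drug with vehicle across independent reactions. Her unrelated substrate already argues against general inhibition of the phosphatase. She can report that 10 µM MK-8722 directly protects AMPK from Thr172 dephosphorylation under her assay conditions.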